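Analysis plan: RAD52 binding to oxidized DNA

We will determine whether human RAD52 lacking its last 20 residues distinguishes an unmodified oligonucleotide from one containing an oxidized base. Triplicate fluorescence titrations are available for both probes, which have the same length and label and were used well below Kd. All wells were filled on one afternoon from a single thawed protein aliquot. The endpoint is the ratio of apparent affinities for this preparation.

Comparisons between RAD52 preparations can be confounded by differing proportions of open and closed rings. C-terminal deletions can enrich the weaker-binding closed form without any warning from gels or CD. Evidence varies between laboratories, so such comparisons warrant checking by cation exchange and electron microscopy, then matching forms.

Here, one aliquot supplied every well, so both probes encountered the same ring composition. We will therefore proceed without separation, fit each titration to a binding isotherm, and report the ratio of apparent Kd values with its confidence interval.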